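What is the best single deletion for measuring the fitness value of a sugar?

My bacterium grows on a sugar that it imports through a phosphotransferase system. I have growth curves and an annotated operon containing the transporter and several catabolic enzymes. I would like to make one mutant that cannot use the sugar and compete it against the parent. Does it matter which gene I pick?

Yes. Choose the first pathway-specific enzyme after uptake that nothing else in the genome is likely to replace, and delete it in frame. A transporter knockout may keep feeding through other phosphotransferase systems, concealing much or all of the fitness effect. Verify that the sugar alone supports no growth for about three days. Because an enzyme block can make the sugar inhibitory, also grow the mutant by itself in broth with and without it. If the sugar reduces growth, find a harmless concentration or report your competition result as lost nutrition plus sensitivity.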